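A pharmacologist naturally assumes that a solvent merely delivers the drug. Yet DMSO mixed with polyethylene glycol can curb bacterial growth and inflammation in infected mice. Animals given solvent alone are already partly treated, so a useful drug seems to add little.

Bare stainless steel misleads in a similar way when antiviral coatings are tested. During long wet contact, it can sharply reduce recoverable virus, making a working coating look useless beside it. In both cases, the reference produces the very response being measured, and subtracting it removes part of the real effect.

Exercise.

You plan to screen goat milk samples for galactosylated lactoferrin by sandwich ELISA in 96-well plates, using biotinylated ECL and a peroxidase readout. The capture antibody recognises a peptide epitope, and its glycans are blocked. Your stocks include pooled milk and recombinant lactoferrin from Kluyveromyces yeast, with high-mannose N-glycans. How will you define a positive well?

Solution. The recombinant invites use as a zero because of what it lacks. That says nothing about what its other components do. If it binds the lectin, it stands where the solvent and steel stood: the threshold rises, and galactosylated samples are scored negative.

On arrays, Pichia-made protein showing only high-mannose N-glycans can bind the galactose lectins ECL, GSL-1 and EEL, and can outshine a galactosylated form with the first two. Mannose cross-reactivity is an unproven explanation, and laboratories disagree about the effect. For another yeast in plates, it is a suspicion to test by comparing the recombinant with buffer-only wells.

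Build your negative from the milk protein itself. Digest it with β1-4-galactosidase alongside a mock digest, verify removal independently, and confirm equal capture with an antibody probe. Set the threshold at the digested wells' mean plus three standard deviations. Call a sample positive only if it exceeds that value and loses signal on digestion.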